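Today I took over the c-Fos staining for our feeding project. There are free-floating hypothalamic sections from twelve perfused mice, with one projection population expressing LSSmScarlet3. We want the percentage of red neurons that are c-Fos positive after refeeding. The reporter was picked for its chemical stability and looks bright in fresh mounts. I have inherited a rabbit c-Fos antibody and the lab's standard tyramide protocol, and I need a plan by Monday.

Large Stokes shift red proteins such as LSSmScarlet3 can lose all their fluorescence in an ordinary peroxidase block. That holds even for the mild version, 0.3% hydrogen peroxide for 15 minutes at room temperature, and resistance to acid or guanidinium does not predict otherwise. Following a standard tyramide protocol could leave me with no red neurons to score. A partial loss would be harder to notice, because I would get a plausible percentage drawn only from strong expressers. So the block comes out of my plan.

My first choice is a far-red conjugated anti-rabbit secondary. I will wash spare sections in PBS three times for 5 minutes, give them an hour in 5% normal serum with 0.3% Triton X-100, incubate with the primary, wash, and add the secondary. If the nuclei are clear, that settles the detection method.

If c-Fos needs amplifying, I will try tyramide with no peroxide pretreatment. One section will get tyramide without HRP conjugate, to show whether endogenous activity matters in these perfused brains. The reaction buffer itself usually contains 0.0015–0.003% peroxide. I cannot assume the reporter tolerates that, so I will develop briefly and check the red signal across that step.

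Only if the background is unacceptable will I restore the block, and then I will stop using native fluorescence afterwards. I could stain the reporter with a validated antibody from a species other than rabbit, or image it first and register the two sets of pictures.

Before committing the series, I will image the same neurons before and after the entire protocol at identical settings, with a buffer-only section in parallel. Retention is background-subtracted intensity afterwards divided by background-subtracted intensity beforehand. I will also check that the cell count holds, particularly among the faintest neurons. Evidence on the exact loss in fixed tissue is thin, so this pilot has to come first.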